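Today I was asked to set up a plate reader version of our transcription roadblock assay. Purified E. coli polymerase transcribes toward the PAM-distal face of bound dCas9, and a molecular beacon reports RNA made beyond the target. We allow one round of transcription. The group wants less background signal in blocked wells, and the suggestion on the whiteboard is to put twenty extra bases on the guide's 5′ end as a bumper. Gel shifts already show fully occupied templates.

What would those twenty bases pair with? If nothing, I should expect brighter wells. Polymerase closes the DNA bubble from that side and pushes the guide off 5′ end first. A free tail weakens the block, probably because it helps the hybrid start peeling. Reading fluorescence does not change that collision, and adding more dCas9 to full templates will not stop eviction.

The extension I want is an inverted repeat, six or seven nucleotides long, complementary to the displaced DNA strand. By bridging the bubble, it should bring leakage from around four in ten to around one in ten.

My plate will carry the plain guide, the bumper and the bridge, all with the same spacer, chase time and GreB level. Support for the tail effect is slim, so the bumper wells will tell me its size here. I will subtract no-transcription background, normalize to wells without dCas9, and check occupancy and spontaneous loss for each guide, since vacant templates also give signal. A run-off gel should confirm the ranking.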